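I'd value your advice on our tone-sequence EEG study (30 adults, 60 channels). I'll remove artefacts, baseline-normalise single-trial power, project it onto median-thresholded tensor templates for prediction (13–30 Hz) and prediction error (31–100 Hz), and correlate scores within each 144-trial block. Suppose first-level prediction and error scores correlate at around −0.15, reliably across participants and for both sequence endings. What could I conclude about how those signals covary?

Let's follow a listener through a block. They hear tones, form an expectation and receive an ending, and we extract two scores from that trial. Could the templates link those scores by counting the same features twice? They may share channels, but their frequency ranges are separate. Some power leaks across 30 Hz, yet with same-signed weights that produces a positive correlation. Getting −0.15 would require substantial, oppositely signed weights near the boundary, which seems unlikely and is easy to inspect.

Over the next few minutes, our listener may tense their jaw or lose attention. Muscle activity generally raises beta and gamma together, again giving the wrong sign. Attention or learning could move them oppositely, although that would be a source of real covariation. Finding the relationship for each ending also argues against our merely mixing two trial types with different means.

We can conclude that the first-level prediction and error scores have a weak, reliable inverse relationship: trials with stronger beta prediction scores tend to have smaller gamma error scores, sharing about 2% of their measured variance. That fits predictions reducing errors, but it does not establish that one signal suppresses the other.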